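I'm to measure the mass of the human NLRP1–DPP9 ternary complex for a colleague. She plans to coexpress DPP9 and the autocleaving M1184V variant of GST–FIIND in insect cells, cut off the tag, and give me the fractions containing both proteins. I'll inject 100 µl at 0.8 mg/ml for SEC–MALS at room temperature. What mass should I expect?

The sample will be chosen by an undemanding test and then face a harder one. A partly working system can clear the first hurdle and fail the next, so early passes promise too much. Fly larvae short of moulting hormone can manage one moult on extra cholesterol, probably through leftover enzyme activity, and then stall.

Sharing fractions is that first moult, and assembling a complex that survives dilution is the rest of development. If I simply add up the intended subunits, I'll probably predict too high, and might blame my column.

The particular trouble is that autocleaved FIIND can remain one tight particle, supplying too little free UPA for the ternary complex. What coelutes is then a binary complex with a Kd of 2–4 µM. At 0.5 µM free FIIND, only about 15% of sites are filled. So I expect DPP9 dimer at 190–200 kDa, plus a small FIIND peak.

Since other labs get mixed results, I'll measure that rather than assume it. I'll also request a preparation including SUMO fused directly to UPA residue 1213, fit its double peak in parts, and look for 250–265 kDa at the front.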